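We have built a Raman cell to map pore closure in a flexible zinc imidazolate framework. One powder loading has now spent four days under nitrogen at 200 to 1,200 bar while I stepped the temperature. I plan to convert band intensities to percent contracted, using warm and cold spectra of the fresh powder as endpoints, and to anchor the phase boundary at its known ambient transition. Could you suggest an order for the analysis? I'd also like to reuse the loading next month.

Begin by finding out what is in the cell now. A gas that penetrates the pores can remake a framework within hours, at pressures far below its reported collapse. The transition may stay displaced by tens of kelvin, and many crystals may drop out, some as a dense polymorph. Your two fresh endpoints would misread that mixture as partial switching.

First, vent the cell and locate the transition again over a generous temperature range. Show this value beside your pressure data, but fit the boundary without an ambient anchor, since decompression probably changes the gas content.

Second, obtain quantitative diffraction on the recovered loading above and below that temperature. With each w expressed as a share of the entire mass, the active share is f = 1 − w(dense) − w(untransformed). A completed Raman step then represents only that share of the powder. Be wary of your first day's spectra, when the sample may still have been changing.

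Third, pressurize fresh portions for progressively longer periods until their ambient behavior levels off. My warning rests on ZIF-4 in nitrogen, and your framework may respond differently.

Finally, repeat the transition and phase checks next month, because activity can keep falling with storage and cycling.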